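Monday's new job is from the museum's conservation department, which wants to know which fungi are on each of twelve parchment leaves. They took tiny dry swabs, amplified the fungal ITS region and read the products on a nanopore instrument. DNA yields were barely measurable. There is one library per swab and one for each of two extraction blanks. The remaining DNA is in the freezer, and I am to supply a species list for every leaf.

I should measure each fungus against the leading reagent contaminant in its own library, provided that contaminant proves consistent. Simply striking out the blanks' species won't do. This is still PCR on almost no template, whatever the marker or sequencer. Stray fungal DNA at a molecule or less per reaction will fall into some tubes and skip others, including the blanks.

First I'll thaw a blank and amplify five separate aliquots to see whether the same contaminant dominates them. Resequencing one product would hide the variation, because the lottery happens when template is pipetted.

If they agree, I'll clear away tiny clusters, starting with those under 50 reads, and collect the five commonest contaminants from each extraction control. Then, leaf by leaf, I'll take the highest abundance reached by any of those and call it C. Fungi exceeding C get reported, even with traces in a control. Those from 0.2 × C up to C get "likely present" if all blanks are free of them. Anything lower is left off. A leaf with C at 20% therefore has a floor of 4%, even for a mold known to grow on parchment.

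If there is no steady contaminant to compare against, these weak extracts need replicate PCRs, and I'll believe only fungi that repeat and aren't explained by controls. A library lacking the dominant contaminants could be accepted directly only if qPCR showed plenty of fungal template.

I'm borrowing the numbers from one laboratory's bacterial work, so they need checking for ITS. I'll scale each blank replicate to its top contaminant and set the floor where sporadic taxa begin to crowd in. A diluted fungal mock community with uneven proportions will show what that costs in real detections. New reagent lots will mean checking again.

The conservators should know that omitted fungi may still be present, and that a true colonizer matching a dominant contaminant remains unresolved. Contamination during swabbing and carryover between samples also remain possible.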